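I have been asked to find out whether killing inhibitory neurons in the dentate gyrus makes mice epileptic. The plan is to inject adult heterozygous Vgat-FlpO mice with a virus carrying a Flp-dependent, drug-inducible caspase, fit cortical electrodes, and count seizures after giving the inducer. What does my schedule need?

It needs EEG before any cells die. In an affected colony, about half of these carriers seize after injection and implantation alone, so recording only afterward could make me blame ablation for existing epilepsy. I'll allow two weeks of recovery, take one week of continuous video-EEG, then record through induction and four more weeks. Carrier littermates will get identical surgery and vehicle. This schedule hasn't been compared with others, but it exposes existing seizures. If any turn up, I'll compare the groups' changes from baseline and claim at most that ablation worsened epilepsy.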